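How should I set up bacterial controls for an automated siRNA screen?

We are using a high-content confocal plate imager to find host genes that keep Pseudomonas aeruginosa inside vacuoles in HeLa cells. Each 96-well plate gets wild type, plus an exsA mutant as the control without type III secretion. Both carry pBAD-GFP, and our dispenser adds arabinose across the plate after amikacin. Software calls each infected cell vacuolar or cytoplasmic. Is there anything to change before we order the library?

Yes, change the wild type's label and have the dispenser add arabinose only to the exsA wells. Inducing pBAD-GFP can cut secretion and make cytoplasmic spread less frequent. Your control sits in vacuoles either way, so you could narrow the assay window before knocking down a single gene. No classifier can recover spread that never happened.

Swap the wild type's plasmid for one expressing GFP from a type III secretion promoter. Cytoplasmic bacteria consistently turn it on without inducer. Leave pBAD-GFP in the control, because the reporter requires ExsA.

Spend a pilot plate on wild type carrying each construct, and compare the share of invaded cells with spread. Alongside it, grow plasmid-free and pBAD-GFP wild type, each with and without arabinose. Use 2 mM EGTA to trigger secretion, precipitate the supernatant proteins, and load a gel according to culture density. Keep your uniform setup only if neither spread nor secretion suffers. Ordinary plate checks such as signal strength and host death can miss the problem. The effect is documented for just one background and construct, so its size in your system is unknown, and using less arabinose is not a proven remedy.

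For screening, infect at an MOI of 10. Schedule a change into 200 µg/mL amikacin with propidium iodide at 3 hours. Dispense 10% L-arabinose to a final 1% in control wells at 3.5 to 3.75 hours. Acquire every hour from 4 through 20 hours, and restrict analysis to invaded cells without propidium iodide uptake. Classify by spatial pattern, since intensities from different promoters aren't comparable.

Finally, describe hits as affecting bacteria that express the secretion system. Those that leave it off are invisible, making vacuolar counts too low. Add inside/outside antibody staining on duplicate fixed plates when you need everyone counted.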